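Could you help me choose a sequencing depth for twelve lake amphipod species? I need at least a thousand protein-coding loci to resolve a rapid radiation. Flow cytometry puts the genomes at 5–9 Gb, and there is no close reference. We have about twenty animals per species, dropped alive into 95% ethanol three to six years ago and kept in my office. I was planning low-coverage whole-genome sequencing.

At that genome size, shallow sequencing will mostly buy noncoding DNA and scattered bits of genes. Try transcriptomes from your existing animals first. Years in strong ethanol at room temperature can leave RNA that assembles well. In spiders, a reasonable expectation is thousands of shared single-copy genes and around nine-tenths of BUSCOs, possibly counting fragments. Extending that to amphipods is plausible but uncertain.

1. Reserve vouchers and start with a few individuals, including some from your earliest trip.
2. Dry each on filter paper, pulverize it over liquid nitrogen, and isolate RNA using 900 µl of TRIzol with 8 µl of glycogen carrier.
3. Rank extracts by overall fragment size on a Bioanalyzer Pico chip.
4. Make amplified cDNA with a low-input kit, build Nextera XT libraries, retain 500–700 bp fragments, and read 250 bp from each end.
5. Run Trinity, collapse with CD-HIT at 90% identity, filter dietary and microbial transcripts, and predict coding regions.

To settle your depth question, subsample the reads and see whether complete BUSCO recovery is still climbing. Return to DNA for species that fail repeatedly.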